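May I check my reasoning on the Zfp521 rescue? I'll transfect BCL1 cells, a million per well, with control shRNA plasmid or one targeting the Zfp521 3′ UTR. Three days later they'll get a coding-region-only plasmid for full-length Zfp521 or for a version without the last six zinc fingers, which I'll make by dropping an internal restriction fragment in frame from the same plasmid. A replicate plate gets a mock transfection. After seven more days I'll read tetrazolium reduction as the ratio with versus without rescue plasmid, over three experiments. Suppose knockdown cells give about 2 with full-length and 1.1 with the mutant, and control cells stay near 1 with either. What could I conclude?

The rescue logic is sound because a hairpin against the 3′ UTR spares both coding-region constructs. Control cells staying near 1 also argue against either plasmid causing general toxicity or a general growth advantage.

One possible concern is that the shorter plasmid behaves differently as DNA. Six zinc fingers correspond to roughly 0.5 to 0.8 kb in a plasmid of perhaps 9 to 10 kb, with the promoter and backbone unchanged. Equal masses would therefore differ in copy number by less than about 10%, slightly favouring the mutant. That cannot plausibly shrink a 100% gain to 10%.

Transient delivery to B cells is often inefficient, and plasmids dilute over ten days. Both limitations would tend to pull the ratios towards 1, and they apply equally to the two constructs. They limit what can be said about the completeness of rescue but would not create the stated difference.

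The remaining concern is whether the deletion protein accumulates and reaches the nucleus. Zinc fingers fold largely as independent modules, so an in-frame deletion often leaves a stable protein, but a large loss of expression would mimic a loss of function. Sequencing the junction and comparing nuclear protein levels shortly after transfection would settle this.

The supposed result would support the conclusion that the knockdown deficit is at least partly due to loss of Zfp521, since restoring it doubles the signal only in depleted cells. Given comparable nuclear expression, the region containing the last six zinc fingers is needed for most of that rescue. Tetrazolium reduction measures viable metabolic mass, so the result does not distinguish survival from proliferation, nor identify which binding partner those fingers engage.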